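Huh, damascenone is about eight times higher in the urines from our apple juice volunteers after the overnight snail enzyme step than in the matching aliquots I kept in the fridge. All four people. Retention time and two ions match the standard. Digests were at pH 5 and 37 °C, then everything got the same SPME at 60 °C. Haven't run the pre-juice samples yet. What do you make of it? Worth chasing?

Yes, it's worth one controlled experiment. Snail enzyme treatment can raise urinary damascenone this much or more on an ordinary diet, even though it has no obvious conjugation site. The source is uncertain, but my best bet is release from conjugated precursors: apples contain glycosidic damascenone precursors, and snail preparations have glycosidase activity alongside glucuronidase and sulfatase. The enzyme could free intermediates that become damascenone during incubation or SPME. However, your comparison also changes pH and temperature, so you can't credit the enzyme yet, or the juice.

Run the pre-juice samples with and without enzyme, and split a post-juice pool into triplicates, all at pH 5:

- Incubate one set overnight at 37 °C with active enzyme to reproduce the result.
- Incubate another with boiled enzyme. A similar rise means chemical conversion is enough.
- Refrigerate a third with boiled enzyme as your matched baseline.

Include enzyme in buffer alone, since snail extract brings its own background. Spike digested and undigested urine to compare recovery, matching the spike and calibration range to the level measured in each. Confirm identity with ion ratios and a full spectrum or second column. Repeating the SPME at 40 °C, against standards extracted likewise, will help show whether you are making damascenone during extraction.

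If the rise needs active enzyme and is much larger after juice, collect a time course and digest the juice too. If pre-juice samples are just as high, look at other dietary sources, such as coffee, tea and wine. Meanwhile, freeze spare aliquots and call the measurement "damascenone released or formed by treatment."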